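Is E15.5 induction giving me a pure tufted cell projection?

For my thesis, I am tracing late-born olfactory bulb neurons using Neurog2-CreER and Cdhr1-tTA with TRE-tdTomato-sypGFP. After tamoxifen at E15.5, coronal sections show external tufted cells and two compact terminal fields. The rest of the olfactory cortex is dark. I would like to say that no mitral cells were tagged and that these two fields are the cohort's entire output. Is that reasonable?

It is plausible, since late-tagged external tufted cells do have restricted targets. However, your reporter barely shows main bulb mitral axons, so the cortex could look just as dark with mitral cells tagged. The same weakness makes mixed early-born populations look accessory-specific, and repeating the cross cannot expose it.

Check for recombined mitral cells after E15.5 induction using the nuclear reporter Tau-mGFP-nLacZ. Then test your tracing line and ROSA26-TRE-mGFP at E12.5, when mitral tagging is greatest. Only a line that displays mitral axons there can support their absence later.

Above all, repeat E15.5 with ROSA26-TRE-mGFP under the same drivers, dose and schedule. If it passes the E12.5 control and still shows just your two fields, trust the restriction. If it adds projections traceable to labeled bulb neurons, your first line probably missed them, provided the fibers do not come from local cortical cells. Fewer countable tufted cells with membrane GFP need not mean less tagging, as bright fibers probably obscure their cell bodies.

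Until then, name the reporter, describe the two fields, and state that other populations may also have been tagged.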